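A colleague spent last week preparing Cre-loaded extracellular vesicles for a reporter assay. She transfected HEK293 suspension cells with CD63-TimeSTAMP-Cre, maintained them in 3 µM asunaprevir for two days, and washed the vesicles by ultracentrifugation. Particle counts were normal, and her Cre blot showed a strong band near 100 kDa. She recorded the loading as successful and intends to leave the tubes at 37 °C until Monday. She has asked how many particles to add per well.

The inhibitor was present while these vesicles formed, and the 100 kDa band is Cre still attached to CD63. Free Cre would run near 38 kDa. Such vesicles remain almost completely uncleaved after washing, even with days of incubation, so waiting until Monday is unlikely to help. Trapped drug is an unproven explanation, and vesicles made without it do not cleave further either. She needs a new batch before choosing a dose.

First, she should repeat the transfection with no asunaprevir at any stage. Cleavage seems slow enough that some fusion reaches vesicles before it is cut. One culture should stay in 3 µM drug as the uncleaved reference, and another should express Cre without an anchor. Reduced or pulsed dosing is untested and would have to beat the untreated culture.

Second, she should harvest at roughly 48 hours, purify, and use or freeze the material with no maturation period.

Third, she should blot lysates and matched particle numbers. Dividing the free signal by the sum of free and fusion signals gives the cleaved fraction, although free Cre per particle is the figure to optimize. Protease treatment should destroy that Cre only when detergent is added, confirming that it lies inside.

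Fourth, she should compare samples kept for 0 and 24 hours at 37 °C. The support for this advice is qualitative and narrow, and this will reveal whether her construct is an exception.

Fifth, if she needs more free cargo, she should substitute the Synechocystis DnaB mini-intein bearing C1A and S155D, which tends to load more.

Finally, she can titrate particles on reporter cells, testing chloroquine around 50 µM to aid endosomal escape, monitoring viability, and scoring at 48 hours. Fusogen-bearing Cre vesicles provide a positive control. Functional delivery is established only for the intein linker with chloroquine, so a good blot will not guarantee recombination.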